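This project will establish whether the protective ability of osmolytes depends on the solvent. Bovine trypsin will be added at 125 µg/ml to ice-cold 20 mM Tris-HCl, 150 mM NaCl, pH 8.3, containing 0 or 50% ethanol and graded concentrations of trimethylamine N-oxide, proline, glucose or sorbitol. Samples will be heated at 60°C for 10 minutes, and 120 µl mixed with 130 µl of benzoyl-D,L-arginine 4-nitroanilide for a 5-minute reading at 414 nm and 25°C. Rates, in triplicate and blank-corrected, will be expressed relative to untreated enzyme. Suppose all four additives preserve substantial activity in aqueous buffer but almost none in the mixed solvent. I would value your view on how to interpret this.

The tempting reading is that ethanol abolishes the osmolytes' protective action, so I ask whether both sets of samples faced the same challenge. Both spend ten minutes at 60°C, but 50% ethanol substantially lowers a protein's unfolding temperature, plausibly by tens of degrees. In water, calcium-free trypsin at 60°C is near enough to its transition that a few degrees of stabilisation can rescue considerable activity. In ethanol it is probably far beyond that transition, with aggregation making the loss irreversible. An additive could give exactly the same stabilisation in both solvents and still leave almost no activity in one. This effect is probably large enough to explain the whole pattern, and dividing by untreated enzyme cannot correct for it.

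I also notice that the ethanol travels into the assay: 120 µl in 250 µl leaves 24%. That can alter substrate binding and turnover, so an aqueous untreated reference would count inhibition during the reading as damage during heating. Blank subtraction would not remove it. Trypsin generally retains measurable activity at this ethanol level, so I doubt carryover alone explains near-zero rates, but it could deepen the apparent loss. Four chemically different additives all failing together fits an overwhelming stress well, although it does not exclude a real solvent effect.

I would conclude only that these additives preserve activity under the aqueous treatment and fail to do so under the combination of 50% ethanol and 60°C. The result would not establish that their protective ability depends on solvent. To test that, I would find a temperature in each solvent at which additive-free trypsin loses activity at a similar, measurable rate, then compare how much each additive extends the half-life or shifts the inactivation midpoint. Each mixture needs its own unheated reference, with final ethanol and additive concentrations matched in the assay. Weaker protection in ethanol under those conditions would support your hypothesis.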